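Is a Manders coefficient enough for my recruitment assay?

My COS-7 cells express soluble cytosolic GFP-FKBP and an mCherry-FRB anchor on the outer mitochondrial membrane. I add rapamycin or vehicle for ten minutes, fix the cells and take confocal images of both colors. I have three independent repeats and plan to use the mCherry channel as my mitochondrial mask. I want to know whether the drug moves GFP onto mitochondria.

Your images arise from freely diffusing GFP-FKBP being captured by FRB when rapamycin bridges the two. Each captured green molecule ends up within nanometers of a red one, far below confocal resolution, so both contribute to the same pixels.

Overlap becomes misleading when a protein travels on vesicles and accumulates next to its target, as with the Ral puncta that flank mitochondria after CCCP. That signal lies outside the organelle mask and calls for a proximity measurement. Your reporter is soluble and binds the very molecule that defines your mask, so Manders is appropriate.

1. Confirm that acquisition settings match across conditions and that neither channel is saturated. Use single-color samples to check bleed-through and multicolor beads to check alignment.
2. Outline individual cells, selecting a comparable range of expression in both groups. A large excess of reporter can fill the available anchors and leave much of the GFP in the cytosol.
3. Subtract background measured in an area without cells.
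4. Threshold mCherry using the same rule throughout, and look over the masks to confirm that they follow the mitochondria.
5. For each cell, divide the summed GFP intensity inside the mask by the summed GFP intensity in the whole cell. This is the Manders fraction you need.
6. Record the fraction of cell area covered by the mask. Diffuse GFP gives a nonzero baseline simply because mitochondria occupy part of the image, so coverage should be similar between groups.
7. Average the cells within each repeat and compare rapamycin with vehicle using the three pairs of means. Report the difference and its confidence interval.

A higher fraction after rapamycin supports recruitment to mitochondria. If the fraction is unchanged, and you know the drug and constructs are functional, you can report that no recruitment was detected.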